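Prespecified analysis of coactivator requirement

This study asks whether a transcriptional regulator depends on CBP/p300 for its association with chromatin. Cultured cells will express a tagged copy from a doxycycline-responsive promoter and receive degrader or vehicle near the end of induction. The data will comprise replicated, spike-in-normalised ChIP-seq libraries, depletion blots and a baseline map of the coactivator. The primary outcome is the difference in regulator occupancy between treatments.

The primary comparison requires equivalent nuclear abundance of the regulator. A shared inducer dose does not ensure this, because acute CBP/p300 removal can raise transgene expression and thereby offset a real binding defect. Normalising to a spike-in leaves that confounding intact. How widely the rise occurs is unknown, so a pilot will assess it here.

The pilot will reproduce the planned schedule and measure nuclear tag by quantitative immunoblot. Should the arms differ, doxycycline will be titrated independently to a common protein level, preferably near the physiological one. Doses will not be borrowed from other lines. Abundance and depletion will be reconfirmed in every sequenced batch.

Signal will be summarised separately for sites with high and low baseline coactivator. Neither peak number nor signal divided by abundance will serve as an endpoint.

Reduced occupancy at matched abundance will support dependence, subject to corroboration with a separately titrated interaction-deficient mutant. Preserved occupancy will indicate that CBP/p300 is largely dispensable for maintenance over the interval tested. Stable signal accompanied by increased protein will be declared inconclusive and trigger a repeat.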